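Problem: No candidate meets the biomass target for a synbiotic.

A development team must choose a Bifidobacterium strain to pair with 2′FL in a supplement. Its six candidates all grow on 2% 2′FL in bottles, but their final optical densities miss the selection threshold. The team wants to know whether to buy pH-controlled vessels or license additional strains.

Postpone both purchases until you have tried less sugar. Biomass can peak below 2%, and the usual dose may understate it by almost half. A low plateau alone does not establish acid inhibition.

Culture each candidate at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for about 72 hours in biological triplicate, with fixed inoculum and medium strength, alongside sugar-free and lactose controls. Confirm each highest blank-corrected final OD in another run, then compare it with the threshold. This behavior is sparsely documented, so only your measurements can justify promoting a candidate.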